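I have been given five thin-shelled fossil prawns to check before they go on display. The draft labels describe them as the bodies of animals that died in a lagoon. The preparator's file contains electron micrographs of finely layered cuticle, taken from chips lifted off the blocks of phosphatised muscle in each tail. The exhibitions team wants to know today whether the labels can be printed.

Layered cuticle would mislead me if it were the only reason for calling these carcasses, since the shed shells of thin-shelled prawns can keep the same fine laminae. Here, though, every chip was lifted off muscle, and a moulting prawn takes its muscle with it. These are carcasses, just as the labels say. There is no apparently empty body to investigate, so spectra would add nothing. I will note "carcass, phosphatised muscle in pleon" in each record and tell the team to print.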